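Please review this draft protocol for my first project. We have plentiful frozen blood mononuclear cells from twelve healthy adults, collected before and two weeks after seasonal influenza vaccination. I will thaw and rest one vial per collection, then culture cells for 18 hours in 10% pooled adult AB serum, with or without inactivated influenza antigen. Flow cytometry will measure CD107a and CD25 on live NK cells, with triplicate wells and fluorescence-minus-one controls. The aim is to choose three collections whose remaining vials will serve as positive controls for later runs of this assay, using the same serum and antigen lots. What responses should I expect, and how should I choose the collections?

Isolating and washing the cells removes each donor's plasma, including the antibodies gained through vaccination. Your pooled adult serum will almost certainly supply influenza antibodies instead, and these form complexes with antigen that trigger NK cells through CD16. Memory T cells remain in the culture and supply IL-2, which, with innate cytokines, promotes CD25 expression. Expect antigen to raise both markers in many collections, including those taken before vaccination. Any further rise afterwards may be modest beside the differences between donors, though results on this differ between labs.

Dependence on the serum would complicate a study of vaccine responses, but your controls only need to respond reproducibly, and you are keeping the same serum and antigen lots. Freezing can weaken NK function, but you are screening cells thawed and rested just as later vials will be. Triplicates from one vial do not measure variation between thaws, and the best of 24 results will tend to be slightly flattering, but a strong response should remain clearly positive.

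The two markers reach the cytometer differently. CD25 accumulates on the surface, whereas CD107a appears during degranulation and is then taken back inside. Staining only at 18 hours could therefore miss early responders, and your draft does not say when that antibody goes in. Having it in the culture labels CD107a as it appears. Monensin helps preserve the internalized fluorescence, but adding it at the start would impair the cytokine secretion and protein transport needed for CD25 expression.

Go ahead, specifying that anti-CD107a is present during stimulation and that any monensin is confined to the last few hours. Choose three collections with good viability, low unstimulated background, tight triplicates and large background-subtracted increases in both markers, regardless of whether they came before or after vaccination. Collections chosen that way are unlikely to fail as positive controls with these lots.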